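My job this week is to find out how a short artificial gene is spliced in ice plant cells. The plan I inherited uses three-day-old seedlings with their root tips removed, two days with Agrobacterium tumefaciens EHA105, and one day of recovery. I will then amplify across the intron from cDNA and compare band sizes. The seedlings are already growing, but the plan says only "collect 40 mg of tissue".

I cannot read a splicing pattern without transcript, so the choice of organ comes first. My instinct was to take the cut roots. With EHA105, though, these seedlings express mainly in cotyledons, and roots show no GUS staining. Cutting raises the share of seedlings transformed without predicting where they express. Roots could give me empty lanes, and whole seedlings would probably weaken a minor splice product.

I will therefore collect cotyledons alone, blot them and freeze them at once. If spare pairs weigh 2 mg each, I need 40 / 2 = 20 seedlings per pool, provided the column takes that mass. About three quarters should contribute expressing cotyledons, though perhaps in few cells.

This pattern rests on limited staining evidence, so I will stain whole seedlings from a parallel batch given intron-containing GUS, which bacteria cannot splice. I also need a plant reference transcript, a plasmid control and a no-RT control, especially since leftover DNA would resemble unspliced RNA. If my samples yield only the reference band, I will inspect the stained seedlings before redesigning anything.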